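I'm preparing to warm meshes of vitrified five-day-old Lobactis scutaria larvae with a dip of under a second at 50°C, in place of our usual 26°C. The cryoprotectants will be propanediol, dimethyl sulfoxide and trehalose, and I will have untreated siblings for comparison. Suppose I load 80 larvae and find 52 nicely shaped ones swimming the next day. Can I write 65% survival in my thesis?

Not from that count. Even with the warmer dip, normal-looking swimmers have only about half the usual volume. Larvae probably crack into swimming pieces, and deaths can hide this, so 52 swimmers need not represent 52 larvae.

Score only normally shaped, directional swimmers at 24 hours. Photograph them and same-age untreated siblings against a stage micrometer. From fitted ellipses, compute V = (4/3)πb²c, taking b as half the long axis and c as half the short one. Compare histograms and medians, without using their ratio to correct the count. Write "0.65 swimmers recovered per larva loaded" and add their relative volume.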